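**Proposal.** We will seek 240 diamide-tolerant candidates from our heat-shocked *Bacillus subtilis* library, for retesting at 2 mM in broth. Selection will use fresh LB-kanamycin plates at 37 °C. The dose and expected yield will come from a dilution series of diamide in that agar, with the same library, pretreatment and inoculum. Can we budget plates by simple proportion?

**Review.** This budget projects one experiment onto another, which goes wrong if the two differ in something that governs the result. A diamide dose taken from broth would be such a case, probably because cells there share the work of removing it. Although 2 mM only delays a liquid culture, plates select near 200 µM, show satellites at 100 µM and stay empty for 40 hours at 400 µM.

That error needs a change of growth format between calibration and use, and your plan has none. The plate dose comes from matching plates, and the broth dose stays in broth. Go ahead and divide 240 by the candidates per plate at your chosen concentration. At three per plate, you would pour 80 and pick at 16, 24 and 40 hours.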